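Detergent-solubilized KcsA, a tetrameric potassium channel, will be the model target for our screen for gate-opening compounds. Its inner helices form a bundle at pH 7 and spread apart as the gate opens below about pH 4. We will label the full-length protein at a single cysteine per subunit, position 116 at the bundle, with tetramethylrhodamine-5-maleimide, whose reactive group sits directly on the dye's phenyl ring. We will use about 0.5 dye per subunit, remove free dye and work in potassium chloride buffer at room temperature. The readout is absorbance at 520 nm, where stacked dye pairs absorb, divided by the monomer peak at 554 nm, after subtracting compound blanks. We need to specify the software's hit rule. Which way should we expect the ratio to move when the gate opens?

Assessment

Spreading the helices separates the cysteines, which suggests fewer stacked dyes and a falling ratio. But does bringing the attachment points closer necessarily help these particular dyes stack? The maleimide sits directly on the phenyl ring, so each chromophore is held on a stiff stalk roughly a nanometre long. That phenyl ring is also twisted out of the chromophore's plane, favouring stacks in which the two stalks point away from each other. Such a pair needs its anchors perhaps 1.5 to 2 nm apart.

Which state offers that spacing? In the closed bundle, neighbouring positions are only about a nanometre apart, with packed helices filling the space between them. Stiff labels would tend to project outward, unable to fold back together. Opening adds both separation and room, while the full-length cytoplasmic domain limits the spread. Opening could therefore bring the dyes into stacking range.

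Is the labelling too sparse for pairs? At half occupancy, eleven of sixteen tetramers carry at least two dyes, assuming random labelling. Singly labelled channels dilute the response but cannot reverse it.

Could acid or detergent produce a signal independently? Tetramethylrhodamine absorbance is fairly insensitive between pH 7 and 4, although its carboxyl group begins to protonate at the low end. Micelles can compete for the dye and weaken stacking, but detergent is present in both states. Neither gives me a strong reason to predict a direction, and the blanks cover the compounds' own colour.

I expect the 520/554 ratio to rise on opening, with only moderate confidence because my geometry is approximate. The risk is that a rule seeking decreases would discard real openers. Provisionally score increases as hits, and lock the sign and threshold only after comparing the same labelled batch at pH 7 and just below pH 4.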